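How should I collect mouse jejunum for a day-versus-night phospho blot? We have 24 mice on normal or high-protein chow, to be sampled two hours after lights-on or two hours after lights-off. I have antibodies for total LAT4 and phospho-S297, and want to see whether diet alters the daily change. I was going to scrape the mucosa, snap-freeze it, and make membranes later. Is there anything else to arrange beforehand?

Change the harvest: wash the intestine well and detach its villi with cold EDTA before lysis. Scraping can leave LAT4 too degraded to blot across an entire cohort, most likely because it crushes cells together with mucus and digestive proteases. Villus isolation is slower, but daily phosphorylation differences are still detectable afterwards.

Stay at 0–4°C and use PBS lacking calcium and magnesium. Add both protease and phosphatase inhibitors when collecting and lysing, and preferably in step 3.

1. Cut the segment open along its length. Remove contents and mucus with a coverslip angled at 45°, without taking any lining.
2. Put 1–2 cm pieces in 20 mL PBS. Do three washes of 20 mL, shaking vigorously for ten seconds each. Don't skimp on these.
3. Turn the pieces slowly in 2 mM EDTA in PBS for 30 minutes, then remove the solution.
4. Invert gently five times in 20 mL PBS and keep the supernatant. Follow with 15 strong inversions in new PBS. Check both harvests for villi and adjust the force as needed.
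5. Centrifuge for five minutes at 1,500 rpm (about 400 × g, depending on your rotor). Resuspend in PBS, centrifuge for three minutes at 1,000 rpm, and keep only the pellet.
6. Add 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH at pH 7.5. Give two five-second sonication pulses.
7. Remove debris at 2,000 × g for 15 minutes, then ultracentrifuge the supernatant at about 100,000 × g for one hour.
8. Take up the membranes in 30 µL of the mannitol buffer, snap-freeze, and store at −80°C.
9. Incubate 15 µg per lane in reducing Laemmli buffer at room temperature for 20 minutes. Report (phospho-LAT4/actin)/(total LAT4/actin).

This advice rests on limited practical experience, and neither the scraping loss nor phosphorylation drift has been quantified. Rehearse on spare mice, watching for a faint full-length band and smaller products, ideally beside a knockout lane. Don't count on staining as a fallback, because the established phospho-S297 antibody fails on cryosections.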